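When does a laboratory test exaggerate weakness?

Consider wheat exposed to common bunt, a fungus that replaces grain with spores. Some lines resist it in the field but become diseased when chilled for weeks and raised under glass. The long cold probably tips the contest towards the fungus.

Consider also *Staphylococcus aureus*. The drug targocil halts it in broth by blocking export of a cell wall component. Yet bacteria in serum can keep amassing that component at much higher doses. The explanation is unknown, but in both examples a substitute environment overstates the challenge's power.

**Exercise**

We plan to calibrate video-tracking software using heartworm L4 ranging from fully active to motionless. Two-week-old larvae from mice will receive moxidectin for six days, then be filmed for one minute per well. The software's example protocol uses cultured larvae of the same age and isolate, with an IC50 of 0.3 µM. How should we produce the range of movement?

**Solution**

The available potency figure belongs to organisms raised outside their normal habitat, and such organisms often tolerate less. Cultured larvae match the indoor wheat and broth bacteria. Copying their doses would give films of active worms, with no motionless end to the calibration.

Unlike the serum example, this gap persists in identical assay medium, so changing the liquid is not the remedy. Cultured L4 are underdeveloped, which probably explains why host-reared L4 need about 150–200 times more moxidectin. Use solvent-matched vehicle plus 0.3, 3, 10, 30, 60 and 100 µM, expecting the transition at tens of micromolar. Inspect the strongest solutions in complete medium beforehand, and go on to 300 µM only if no precipitate forms.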